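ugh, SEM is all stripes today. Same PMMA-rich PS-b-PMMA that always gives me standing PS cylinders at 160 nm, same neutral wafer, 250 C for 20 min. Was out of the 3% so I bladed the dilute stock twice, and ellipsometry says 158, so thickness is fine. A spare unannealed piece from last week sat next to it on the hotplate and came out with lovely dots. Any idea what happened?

My bet is the double coat. A second blade pass can leave the first layer largely intact, so your 158 nm is probably two thin layers. On heating, each apparently microphase separates before the boundary heals, and the new domains slow further mixing. That can leave PS cylinders lying flat, giving stripes, where one coat of equal thickness stands them up. Twenty minutes at 250 C won't necessarily erase that. Your spare's lovely dots pretty much clear the hotplate.

The suspects, in order:

- The two coats started ordering separately. Make fresh 3% and coat once at your usual settings.
- The dilute stock differs in more than concentration. Another solvent, another polymer batch or a trace of silicone could change the orientation, so check the label and replace it if its history is doubtful.
- This piece of neutral wafer was contaminated or had aged. That's less likely, but a fresh neutral layer would fix it.

To separate them, coat three pieces of that wafer: fresh 3% in one pass, that same solution diluted and bladed twice, and the old stock bladed twice. Anneal them together. If both double coats give stripes, it's the method. If only the old stock does, it's the bottle. If all three do, redo the neutral layer.

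If you're short of polymer, evaporate the dilute stock down to 3%, tracking it by weight, though any contaminant will stay in it. You could also try reaching 160 nm in one pass with a faster blade, provided you're in the regime where faster means thicker, but the wetter film will dry differently.

I'd recoat rather than count on rescuing today's film, since more time at 250 C risks degrading it, particularly in air. Before binning it, though, cleave it and look at the cross-section to see how deep the flat cylinders go. Layering can reorient the whole film without leaving a seam, so cylinders lying flat at the bottom don't necessarily mean a bad wafer.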